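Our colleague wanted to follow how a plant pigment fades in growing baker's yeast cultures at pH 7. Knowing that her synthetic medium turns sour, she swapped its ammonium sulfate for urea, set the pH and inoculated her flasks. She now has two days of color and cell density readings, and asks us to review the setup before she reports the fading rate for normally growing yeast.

Such readings arise from cells that change their medium as they feed. Ammonium drives pH down, whereas urea alone nudges it up and can markedly slow growth, so her rate may reflect both sluggish cells and shifting pH. She should repeat with 2.5 g/L each of ammonium sulfate and urea, which preserves growth and cancels much of the drift. Adding just 16.5 mM Na₂HPO₄ and 1.8 mM citric acid then suffices, whereas twice that causes a long lag. She should filter-sterilize and monitor pH, expecting a fall of up to half a unit.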